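Going by yield alone, I'd have called warm detergent and proteinase K a fine way to get RNA from nematodes. But the RNA can come out plentiful and fragmented, probably because nucleases keep working while the worm slowly dissolves. Evidently, adding a harsh reagent and ending a sample's biochemistry can be separate events.

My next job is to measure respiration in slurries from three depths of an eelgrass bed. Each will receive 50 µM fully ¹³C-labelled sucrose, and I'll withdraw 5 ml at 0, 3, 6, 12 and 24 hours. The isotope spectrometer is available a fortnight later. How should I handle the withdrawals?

I too will have catalysts sitting with their substrate: microbes and sucrose in place of nucleases and RNA, for a fortnight in place of a slow lysis. My sucrose holds 600 µM ¹³C, so respiring a tenth in storage would add 60 µM. That would flatten the fitted slope if it happened in early vials, and steepen it in late ones, inventing differences between depths.

For worms, immediate milling in denaturant avoids the damage. I have no equally dependable stop, since even heavy mercuric chloride dosing sometimes leaves metabolism running in seagrass sediment. I therefore need an independent record of what had been consumed.

At every time point, including zero, I'll immediately freeze 2 ml unpoisoned at −20 °C, and seal 3 ml in a nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride. I'll measure labelled sucrose in the frozen portions by GC–MS and multiply each loss by twelve carbons. Any vial whose excess ¹³C tops that figure by more than the combined measurement error gets excluded and reported.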